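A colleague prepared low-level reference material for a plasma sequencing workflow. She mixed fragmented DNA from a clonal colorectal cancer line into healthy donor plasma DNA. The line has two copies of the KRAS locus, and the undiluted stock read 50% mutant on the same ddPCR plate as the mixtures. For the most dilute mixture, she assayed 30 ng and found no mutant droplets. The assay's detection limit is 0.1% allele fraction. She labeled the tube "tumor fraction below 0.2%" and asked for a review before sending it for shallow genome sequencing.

Her label is right, and the tube can go out.

Doubling a detection limit becomes unsafe in patient plasma, where one locus may not represent all the tumor DNA being shed. Lesions might differ from the biopsy, clones might change, or the assay might fail on that patient's DNA. A mutation-negative sample can then carry substantial genome-wide tumor signal.

Here, all the tumor DNA came from one clonal stock, which read 50% mutant with this very assay. Each tumor genome contributes one mutant and one wild-type copy, and dilution cannot separate the mutation from the rest of that genome except by sampling chance. The usual calculation therefore applies, with the usual checks.

1. Confirm that the wells have acceptable droplet counts and that the no-template and wild-type controls are clean. The stock already serves as the positive control.
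2. Confirm the input from the wild-type counts. At about 300 copies per nanogram, 30 ng supplies roughly 9,000 copies.
3. Check that this input supports the stated limit. An allele fraction of 0.1% would give about nine mutant molecules. The chance of sampling none is exp(−300 × 30 × 0.001), or roughly one in 8,000.
4. Convert the limit. For a heterozygous mutation at a two-copy locus, tumor fraction in genome equivalents is twice the allele fraction, so the bound is 2 × 0.1% = 0.2%.
5. Record the result as an upper bound, together with the input and dilution factor. It should not be entered as zero, since tumor DNA was deliberately added.

There is no other source of tumor DNA in this tube for the assay to overlook, so the label needs no further investigation.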